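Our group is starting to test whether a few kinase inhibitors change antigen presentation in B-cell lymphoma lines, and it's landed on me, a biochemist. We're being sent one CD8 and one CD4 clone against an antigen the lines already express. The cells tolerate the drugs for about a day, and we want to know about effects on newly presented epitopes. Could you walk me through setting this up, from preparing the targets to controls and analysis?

Use acid stripping and recovery for both clones. Existing class II complexes resist brief acid washes and can outlast your one-day treatment, hiding any effect, so they need a longer strip.

1. Confirm that the lines carry the restricting HLA alleles and are recognised. Titrate targets to find a subsaturating number, and choose drug doses that inhibit the kinase while preserving viability.
2. Treat cells with ice-cold 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1, for one to two minutes for class I alone, or 20 minutes on ice for both classes. Immediately neutralise with 30 volumes of medium, wash, and culture with drug or vehicle for 0, 4, 8 and 20 hours.
3. Pilot this without drugs, since lymphoma lines may not tolerate the long strip as lymphoblastoid lines do. Look for good viability, near-background recognition at time zero and measurable recovery within your day. If class II fails, electroporate antigen mRNA into an HLA-matched, antigen-negative or knockout line, though presentation can lag by days. Feeding protein is easier but tests the uptake route.
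4. Fix in 1% paraformaldehyde for ten minutes, quench with glycine and wash well, so recovery stops and the inhibitors never reach the T cells.
5. Incubate about 50,000 targets with 10,000 T cells overnight in triplicate, then run an IFN-gamma ELISA.
6. Include T cells alone, antigen-negative targets, unstripped cells and stripped, drug-treated targets pulsed with limiting peptide. Normal peptide responses point towards altered antigen supply or processing. Check surface HLA and antigen levels too.

Convert signals to peptide equivalents using a titration, subtract time zero, and compare with vehicle across three independent experiments.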